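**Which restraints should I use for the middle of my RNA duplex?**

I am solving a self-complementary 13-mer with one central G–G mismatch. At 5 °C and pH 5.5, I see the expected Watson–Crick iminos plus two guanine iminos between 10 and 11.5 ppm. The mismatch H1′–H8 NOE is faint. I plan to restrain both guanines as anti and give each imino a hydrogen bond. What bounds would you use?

**Best answer**

Leave those restraints out. Opposed guanines often form a Hoogsteen pair that swaps between syn–anti and anti–syn. A static syn base gives an H1′–H8 NOE about ten times the anti intensity, but exchange can broaden it until it looks anti. Your iminos need not both be bonded, since an exposed one can survive in cold, acidic buffer. With symmetric flanks, the two peaks would represent the two states, with both residues contributing to each.

Start by bonding the anti guanine's imino to the syn O6 and its amino group to the syn N7. Leave the syn imino free.

To test this, put N1-methylguanosine on just one side of the mismatch, where it will favor syn. You will need two distinct strands and a matching unmodified control. In an aromatic carbon–proton spectrum, look for a C8 roughly 4 ppm downfield of helical anti values, then for an H1′–H8 NOE approaching cytosine H5–H6 intensity. The syn imino should vanish while the others barely move. If so, calculate each orientation separately. Widespread shifts mean the methyl may have imposed a different structure.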